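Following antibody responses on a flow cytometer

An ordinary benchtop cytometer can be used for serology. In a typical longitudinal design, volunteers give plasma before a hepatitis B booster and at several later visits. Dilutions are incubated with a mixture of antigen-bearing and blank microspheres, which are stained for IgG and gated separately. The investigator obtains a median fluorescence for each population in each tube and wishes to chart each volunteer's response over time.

The analysis begins with an overlay of the unnormalized dilution curves, acquired at the same instrument settings. Polyclonal samples need not approach a common maximum, and their plateaus may be separated by orders of magnitude. A curve that grows taller between visits without moving sideways keeps its EC50, so a chart of midpoints could miss the response entirely. EC50 is appropriate when the plateaus coincide.

Where they do not, subtract the blank-microsphere fluorescence and integrate over a fixed log-dilution interval. Each adjacent pair of points contributes its mean net signal multiplied by its spacing in log dilution. A cheaper measure is log(antigen fluorescence / blank fluorescence) at one reproducible dilution, initially 1/100. This can remain informative near a sample's own maximum, although samples crowded against a shared bead or detector limit must be diluted further.

Experience with these readouts comes from a single assay format. On any new instrument, confirm them by rank correlation with an independent quantitative assay, and avoid reading signal ratios as fold changes in concentration.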